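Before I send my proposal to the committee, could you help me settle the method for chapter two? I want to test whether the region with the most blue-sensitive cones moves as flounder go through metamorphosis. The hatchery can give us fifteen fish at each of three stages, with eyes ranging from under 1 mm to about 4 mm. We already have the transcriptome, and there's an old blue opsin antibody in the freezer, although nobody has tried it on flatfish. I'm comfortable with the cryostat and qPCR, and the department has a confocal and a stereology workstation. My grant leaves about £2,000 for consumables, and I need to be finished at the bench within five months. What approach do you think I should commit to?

Commit to wholemount in situ hybridization for blue opsin (sws2), with stereological mapping. It preserves the geography that qPCR loses and avoids gambling on the antibody.

1. In month one, make DIG riboprobes for every sws2 copy in your transcriptome and titrate proteinase K for each stage. Reagents should fit your budget.
2. In months two and three, stain eight to ten fish per stage and fix the rest unhybridized. Notch eyes dorsally before removal and keep migrating and nonmigrating eyes separate.
3. In month four, count 100 to 200 sites per retina, or the smallest retinas completely, and compare peak positions as angle and fraction of retinal radius. Hybridization may strip cones and shift peaks, so inspect dips in brightfield. At stages where sws2 marks an entire recognizable cone type, confirm its peak in unhybridized retinas.

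That leaves a month spare. If the tiniest retinas won't flatten by week six, use the same probes on oriented serial cryosections.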